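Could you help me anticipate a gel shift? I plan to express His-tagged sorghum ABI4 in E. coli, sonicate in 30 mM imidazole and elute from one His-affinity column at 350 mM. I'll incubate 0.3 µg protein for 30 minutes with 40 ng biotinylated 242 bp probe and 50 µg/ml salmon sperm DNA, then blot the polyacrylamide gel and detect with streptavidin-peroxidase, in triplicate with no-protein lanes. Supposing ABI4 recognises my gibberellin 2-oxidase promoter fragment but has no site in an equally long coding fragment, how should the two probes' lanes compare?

Let's start with what we have in the tube. Our 40 ng of 242 bp probe is about 0.25 pmol. Taking the tagged protein as roughly 30–40 kDa, 0.3 µg is about 8–10 pmol. If we assume a 20 µL reaction, we have around 12 nM probe and 400 nM protein, so even a partly active preparation should give a visible shift at a reasonably good site.

Could that excess shift the coding fragment too? ABI4 has a basic DNA-binding domain that favours GC-rich motifs, and it will have some affinity for any DNA. But we also have about 1 µg of salmon sperm DNA, a 25-fold mass excess over probe, which should take up most weak binding. To lose the contrast, ABI4 would need to barely distinguish its site from bulk DNA. With equal probe lengths and no site in the control, a faint smear is the most we would reasonably expect.

We should also ask what else comes off a single affinity column. Some E. coli proteins will, although loading in 30 mM imidazole limits them. To mislead us, a minor contaminant would have to bind a substantial share of the probe despite the competitor. That is unlikely, and a general DNA binder would show itself on both probes.

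So we should see the promoter probe give one or more slower bands with ABI4, with correspondingly less free probe, though the shift need not be complete. The coding probe should stay essentially at the free position and look like its no-protein lane. Both no-protein lanes should show free probe at about the same height. Since 40 ng is a lot for peroxidase detection, we should include a short exposure to see the free band weaken. That pattern would support sequence-selective binding to the promoter fragment in vitro.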